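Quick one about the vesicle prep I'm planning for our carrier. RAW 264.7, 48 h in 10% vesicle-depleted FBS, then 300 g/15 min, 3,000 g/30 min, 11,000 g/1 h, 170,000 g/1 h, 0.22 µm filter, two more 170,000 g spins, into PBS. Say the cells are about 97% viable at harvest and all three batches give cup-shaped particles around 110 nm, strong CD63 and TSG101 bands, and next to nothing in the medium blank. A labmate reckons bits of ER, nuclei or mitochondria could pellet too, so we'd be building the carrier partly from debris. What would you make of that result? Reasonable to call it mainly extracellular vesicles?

Let's put the sample beside the medium blank and see what cancels. Both contain serum and go through the same spins, so the nearly empty blank makes serum particles an unlikely explanation. Only the sample has seen cells, though, so the blank cannot answer your labmate's question.

For debris to dominate, the roughly 3% of dead cells, plus any that disintegrated earlier, would have to supply more small particles than the healthy majority released over 48 hours. We remove cells and nuclei in the first two spins, then most mitochondria and large fragments during a full hour at 11,000 g, and we filter as well. Some ER microsomes could get through, and they can look cup-shaped too. But we never homogenise the cells, viability is high, and CD63 and TSG101 are strong, so a minor contribution is much likelier.

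The other thing our blank cannot cancel is murine leukaemia virus, which RAW 264.7 cells can release. Its particles overlap in size and can carry these markers. Nothing here positively suggests that they dominate, which would tend to show as many uniform, dense-cored particles in place of collapsed cups. Still, a Gag blot or cryo-EM is worthwhile before we put this carrier into animals.

So yes, we can reasonably call this a preparation of mainly small extracellular vesicles and proceed with the planned isolation. A calnexin, histone and cytochrome c blot against cell lysate would document how little organelle material remains. We should avoid calling it pure exosomes, since these results establish neither complete purity nor endosomal origin.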